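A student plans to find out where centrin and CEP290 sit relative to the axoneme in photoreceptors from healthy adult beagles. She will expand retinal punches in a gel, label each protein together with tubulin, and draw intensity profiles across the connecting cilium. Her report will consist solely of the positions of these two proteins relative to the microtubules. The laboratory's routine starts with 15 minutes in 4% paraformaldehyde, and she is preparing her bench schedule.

Question 1. For what kind of canine expansion experiment would this routine be a poor choice?

It would be a poor choice whenever outer segment shape matters. In adult dogs, it leaves outer segments severely damaged and unevenly swollen after expansion. They are better preserved when the eyecup spends 3 hours in 4% paraformaldehyde and 24 hours in 2% before being punched and peeled.

Question 2. Does that concern apply to her report?

It does not. She needs only the positions of centrin and CEP290 relative to the axoneme, and both schedules give the same pattern for these proteins. Ragged outer segments elsewhere in an image would not invalidate her profiles. Equally, good profiles would say nothing about outer segment preservation.

Question 3. What should go on her bench schedule?

She should keep the 15-minute fixation, then punch, peel, expand and stain as usual. She should measure each protein's position against tubulin and divide distances by the gel's measured expansion factor, which will be about four. She can go ahead with the routine unchanged.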